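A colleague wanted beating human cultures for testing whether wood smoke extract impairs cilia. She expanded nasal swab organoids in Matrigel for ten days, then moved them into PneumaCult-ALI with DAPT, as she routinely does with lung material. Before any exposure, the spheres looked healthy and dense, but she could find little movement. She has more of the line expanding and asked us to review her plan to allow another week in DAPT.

Before extending DAPT, she should focus through those dense spheres and see whether they have lumens. Her lung routine works with organoids that become hollow as they grow. Nasal organoids mostly do not. Since the ciliated surface normally lies on the inside, a solid sphere probably has nowhere to put its cilia, and more DAPT may leave that problem untouched.

We recommend restarting with her reserve cultures and enlarging the lumens beforehand. About ten days after passage, she should photograph them and call that day 0. She should replace the expansion medium with Advanced DMEM/F-12 supplemented solely with HEPES, GlutaMAX and penicillin/streptomycin stocks at 1% each, repeating the feed on day 2. All growth factors and inhibitors stay out, including DAPT.

New photographs on day 4 should show a greater share of hollow organoids and bigger cavities. She can then introduce fully supplemented PneumaCult-ALI, with heparin, hydrocortisone and 10 µM DAPT, and replenish it every 48 hours.

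Between days 10 and 14, she should search the luminal borders at around 400× and report beating as a fraction of all organoids. Acetylated tubulin staining, or higher FOXJ1 and SNTN expression than in expanding material, will confirm differentiation. Smoke exposure belongs on a fixed day early in the roughly two weeks for which mature cultures hold steady. Exposed and control wells need identical preparation, particularly as the pretreatment's effect on beat frequency has not been measured.

We cannot promise success, because the recommendation comes from one laboratory's visual impressions and has had uneven results in others. She should keep some wells on her old schedule to see whether it helps. If this donor's organoids remain solid, she could compare several pretreatment lengths with those wells, treating any length other than four days as exploratory.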